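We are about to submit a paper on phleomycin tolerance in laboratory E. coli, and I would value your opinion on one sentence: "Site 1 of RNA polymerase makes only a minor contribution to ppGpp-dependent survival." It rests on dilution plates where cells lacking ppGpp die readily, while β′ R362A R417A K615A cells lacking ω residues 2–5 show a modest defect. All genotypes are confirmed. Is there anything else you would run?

Hold that sentence, because the correct genotype does not guarantee an inactive site. Those changes mostly strip phosphate contacts while leaving guanine recognition in place. Removing base recognition should bring sensitivity close to that of cells without ppGpp.

1. Construct β′ K615A I619A D622A Q623A and leave ω alone.

2. Test binding by mixing 0.1 µM radiolabeled ppGpp with increasing concentrations, C, of purified elongation complexes and spotting on nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C). Wild type should give a Kd around 17 µM, an approximation because complexes can precipitate beyond 12.5 µM. The new mutant should bind too poorly to fit. Include your current allele, whose residual binding is suspected rather than demonstrated.

3. Repeat the phleomycin series with wild type, the null, the new mutant and a strain combining both defects. Where survival is measurable, the combination should be no worse than the null.

4. Confirm that the new mutant loses ppGpp-stimulated pausing but keeps its starvation responses.

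If it approaches the null and passes these checks, describe Site 1 as the main route.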